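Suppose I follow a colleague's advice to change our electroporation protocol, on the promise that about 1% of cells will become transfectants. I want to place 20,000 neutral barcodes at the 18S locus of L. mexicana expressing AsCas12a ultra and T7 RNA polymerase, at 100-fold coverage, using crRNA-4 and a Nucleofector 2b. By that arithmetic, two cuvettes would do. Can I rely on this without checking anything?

If the advice is Lonza's Basic Parasite kit protocol, trust the improvement. In your system it delivers about twenty times what Tb-BSF does, so skip any comparison. However, 1% is a rate it reaches, and is unproven for 20,000 barcodes.

Pulse one kit cuvette on X-001, containing 10⁸ cells, 100 µL of reagent, and 10 µg each of linear donor and crRNA-4 template in 20 µL of water. Plate limiting dilutions immediately for selection. Efficiency is −ln(fraction empty) ÷ cells plated per well. Switch now, let that rate set the cuvette count, and sequence the barcodes for representation.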